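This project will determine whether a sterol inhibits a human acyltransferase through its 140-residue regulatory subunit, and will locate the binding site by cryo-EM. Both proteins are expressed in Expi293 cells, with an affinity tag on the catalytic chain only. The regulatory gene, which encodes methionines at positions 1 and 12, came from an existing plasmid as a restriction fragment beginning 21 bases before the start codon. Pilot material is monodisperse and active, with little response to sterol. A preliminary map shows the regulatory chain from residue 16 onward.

The 21 inherited bases precede an untagged subunit with an early second methionine, and nothing in the purification selects for its N-terminus. Initiation at residue 12 could explain both the weak response and the missing density. This is only a hypothesis, and we will test it before collecting more images.

We will reclone the gene with just a cloning site and Kozak element upstream, keeping its native second residue. A control will begin at methionine 12. Both will be sequenced from the promoter through the downstream junction.

Pilot, recloned and control complexes will share a Tricine gel. The expected difference is 11 × 0.11, or about 1.2 kDa. We will accept a single band above the control as intact. Doublets or comigrating bands will go for mass spectrometry, whichever band is strongest.

We will then compare specific activities and sterol dose responses for enzyme alone, recloned complex and truncated complex. If all three agree, we will investigate the construct before declaring regulation absent. Unresolved residues will be called potentially mobile only after their presence is established.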